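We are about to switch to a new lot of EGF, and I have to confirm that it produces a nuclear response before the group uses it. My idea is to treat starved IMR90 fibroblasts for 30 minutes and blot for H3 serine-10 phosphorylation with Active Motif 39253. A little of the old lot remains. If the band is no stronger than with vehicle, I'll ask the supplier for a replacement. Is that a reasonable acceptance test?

A quick verdict from that blot could condemn perfectly active EGF. Under your conditions, the detectable new phosphate appears on tails with dimethylated lysine 9, and 39253 cannot bind them.

Order an H3K9me2S10ph antibody, such as Millipore 05-1354, and confirm both antibodies' specificity using unmodified, K9me2, S10ph and K9me2S10ph peptide spots. Starve replicate cultures for about 24 hours, then give vehicle, old EGF or new EGF for 30 minutes, using each lot at 750 pM. Check that cell cycle profiles are alike. Probe all lysates with both antibodies, and calculate each mark's loading-corrected change from its own vehicle mean.

Can you count on this working? The antibody's blind spot is firm, and this treatment gives a detectable dual-mark response in IMR90 cells. The pattern does differ from one lab to another, however, so use the old lot to check which signal rises in your hands. If neither lot raises either mark, troubleshoot the assay before blaming the supplier. Accept the new lot if it reproduces the old lot's increase.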